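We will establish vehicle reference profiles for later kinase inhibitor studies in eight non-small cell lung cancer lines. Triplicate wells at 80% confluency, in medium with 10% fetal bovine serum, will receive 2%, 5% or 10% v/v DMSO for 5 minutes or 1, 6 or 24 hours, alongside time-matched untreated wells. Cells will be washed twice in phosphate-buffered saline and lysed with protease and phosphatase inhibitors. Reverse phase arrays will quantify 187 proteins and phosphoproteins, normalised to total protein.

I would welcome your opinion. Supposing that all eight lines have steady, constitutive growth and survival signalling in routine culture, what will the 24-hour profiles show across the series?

The 24-hour profiles will most likely show a progression from altered signalling at 2% DMSO to marked stress and growth arrest at 5%, and substantial cell death at 10%. They will not provide a healthy vehicle baseline.

Could toxicity really outweigh constitutive growth and survival signalling? At the usual vehicle level of about 0.1%, I would not worry. These doses are 20 to 100 times higher, roughly 0.3 to 1.4 M, and a full day at the upper end disrupts membranes, mitochondria and protein function. An active oncogenic pathway offers little protection against that.

At 2%, most cells should survive, with some slowing of growth and line-dependent phosphorylation changes. At 5%, expect lower proliferation and translation markers, such as phospho-Rb and phospho-S6, with apoptosis in sensitive lines. At 10%, expect rounding, detachment and loss of many phosphosignals. Cleaved PARP, cleaved caspases and stress kinase phosphorylation may rise, although some could peak earlier. The direction for each protein in each line cannot be predicted confidently.

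Neither the controls nor the normalisation removes this problem. Untreated wells account for time and crowding, but do not share the injury. Normalising to total protein corrects loading, but the two washes discard detached cells, so the high-dose lysates will represent whichever damaged cells remain attached. Some wells may yield too little protein to measure reliably.

For the reference profiles, use the DMSO concentration that the inhibitor studies will actually deliver, ideally 0.1% or less, and include matched vehicle wells in those studies too. If you keep the present series, treat it as a solvent toxicity experiment, measure cell number and viability in parallel, and collect the floating cells.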